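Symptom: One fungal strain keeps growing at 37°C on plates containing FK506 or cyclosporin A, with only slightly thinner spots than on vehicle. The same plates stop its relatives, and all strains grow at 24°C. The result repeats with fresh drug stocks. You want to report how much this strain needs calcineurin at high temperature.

Likely cause: Inhibition may be incomplete. The drugs use different partners, FKBP12 and cyclophilin A, yet both can fall short in one strain. Sensitive relatives only confirm active stocks. Expect deletion to do more damage.

Remedy: Obtain two independent catalytic subunit deletions per background, ideally with native-locus complementation. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Incubate for 48 hours at 24°C and 37°C.

Score untreated mutants against untreated parents, allowing for defects at 24°C. Losing n spots means roughly a 5^n-fold reduction. A mutant growing worse than its treated parent suggests incomplete inhibition. Return warm plates to 24°C for 48 hours to separate arrest from death.

If this strain's mutants still outgrow the others, run triplicate shaken cultures at both temperatures for up to 96 hours. That advantage may disappear in liquid.

Limits: The evidence is narrow and provides no correction factor. If a drug further impairs the mutant, suspect additional targets, which could make it overstate dependence.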